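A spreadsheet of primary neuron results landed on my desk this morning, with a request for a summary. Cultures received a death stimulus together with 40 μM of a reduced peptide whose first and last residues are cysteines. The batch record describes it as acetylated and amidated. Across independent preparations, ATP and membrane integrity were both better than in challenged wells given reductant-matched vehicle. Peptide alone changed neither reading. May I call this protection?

Readings like these arise when more cells keep both their energy supply and their membranes intact through a challenge. Peptides ending in cysteines can instead injure cells when left uncapped and used at high doses, but this batch is capped at both ends, so that concern does not apply. The ordinary reading stands. I will express ATP as 100 × (treated − blank)/(untreated − blank), plot it beside membrane integrity with the variation between preparations, and report that the peptide protects these neurons at 40 μM.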